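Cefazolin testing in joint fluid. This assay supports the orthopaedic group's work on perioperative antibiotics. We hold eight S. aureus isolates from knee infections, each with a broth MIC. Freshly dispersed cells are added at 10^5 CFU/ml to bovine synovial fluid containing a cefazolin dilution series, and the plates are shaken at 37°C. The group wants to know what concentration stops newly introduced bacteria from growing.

1. Check when the cells meet the drug. If S. aureus is first grown in shaken synovial fluid, it forms 5–30 µm aggregates in about 6 hours and visible clumps by about 9. Treatment assays therefore need dosing timed by size, tests of both sizes, and a local pilot, since laboratories report mixed results. Here cefazolin is in the wells before the cells arrive. There is no growth period to time, so run the ordinary assay.
2. Inoculate promptly and plate a sample of the inoculum. This confirms that all isolates start at comparable loads.
3. Include drug-free and uninoculated wells. These show that the isolate grows and the fluid is sterile.
4. Run a broth series at the same load, because synovial fluid alone can raise the MIC severalfold or more.
5. After 24 hours, centrifuge the plates so that growth is easier to see, and record the lowest concentration without growth.
6. Report this as the synovial fluid MIC with dosing at inoculation. It models prophylaxis, which is what the group asked about.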